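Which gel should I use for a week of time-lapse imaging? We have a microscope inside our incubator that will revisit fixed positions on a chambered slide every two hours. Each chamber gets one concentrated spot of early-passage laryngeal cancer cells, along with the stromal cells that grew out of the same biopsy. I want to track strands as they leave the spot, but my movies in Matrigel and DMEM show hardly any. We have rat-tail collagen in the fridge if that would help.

Fibroblasts packed into a tumour spot pull on collagen I fibres, and can collapse a collagen-containing gel by around day five. Your movies would then record the gel moving. Leave the collagen out and use 4 mg/mL Matrigel alone. To encourage strands, feed with equal volumes of complete Endothelial Cell Growth Medium 2 and filtered medium conditioned by nearly confluent cancer-associated fibroblasts. This supplies growth factors while keeping the stroma alive. Support for the recipe is limited and comes from plates, so first film an untreated chamber all week and check that its gel stays put.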